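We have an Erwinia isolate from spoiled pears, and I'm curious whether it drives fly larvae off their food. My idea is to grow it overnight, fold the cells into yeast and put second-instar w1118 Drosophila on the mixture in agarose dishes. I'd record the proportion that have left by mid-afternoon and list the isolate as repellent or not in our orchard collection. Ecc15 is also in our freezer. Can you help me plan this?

Whether larvae leave contaminated yeast can depend on the agar beneath it. With live, stationary-phase Ecc15, they depart rapidly on LB or apple agar and stay put on agarose. A plausible reason is that resting cells need nutrients from below to make whatever repels the larvae. It remains an open question whether other Erwinia species behave this way, so test your isolate on both surfaces. Agarose alone could give you a false negative.

1. Grow the isolate and Ecc15 overnight. Pellet each and resuspend it in PBS at OD600 200. Use the cells alive, since heat-killed Ecc15 does not repel larvae.
2. Add 100 µL of each suspension to its own 0.5 g of yeast, for a nominal OD600 of 40. Make a clean paste with PBS.
3. Set out 100 µL patches of the isolate and of clean yeast on separate LB and agarose plates, with replicates. Add Ecc15 on LB as your positive control.
4. Let the patches stand for 30 minutes at room temperature. That timing works with Ecc15, although nobody can yet say that the wait is required.
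5. Place equal numbers of larvae on the patches and count departures at intervals for 2.5 hours.
6. Examine the controls first. Larvae should remain on clean yeast, while those on Ecc15 should start moving off within minutes, with over 80% gone at the end.

If larvae stay on your isolate on both surfaces, confirm the dose and the positive control, then record that it causes no rapid escape under these conditions. That is a credible result, because LB does not make every bacterium repellent. It leaves slower avoidance possible, so look again the next day if that matters for your collection.

If they leave the isolate equally on both surfaces, list it as repellent and keep your agarose dishes. If they leave only on LB, list it as repellent on nutrient agar and use LB for further work.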